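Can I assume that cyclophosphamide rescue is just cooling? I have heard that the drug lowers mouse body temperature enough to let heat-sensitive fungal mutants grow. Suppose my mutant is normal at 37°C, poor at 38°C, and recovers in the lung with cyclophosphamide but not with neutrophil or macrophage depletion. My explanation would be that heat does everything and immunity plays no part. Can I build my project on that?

Body heat would be your best bet, but you would not have excluded immunity. Mice approach 38°C nightly, and the drug does cool them by about 1°C. It also suppresses immunity more broadly than either depletion, so overlapping defenses could produce your pattern. That pattern is known for *Histoplasma pmt2* in early C57BL/6 lung infection at 150 mg/kg intraperitoneally, and other systems need checking.

Compare parent, mutant and complemented strains on agar and in broth at probe-verified 36, 37 and 38°C. Over at least three independent runs, look for a declining mutant-to-parent growth rate ratio that complementation repairs. Log core temperatures day and night in every group, before and during infection, and confirm that each depletion removes its target without shifting temperature.

Because your project depends on the cause, try warming drug-treated mice to match controls. Compare the parent-minus-mutant gap in mean log10 burden. A gap that reopens supports cooling, whereas continued rescue points to immunosuppression or another drug effect.

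Adopt heat restriction as your working hypothesis, and put the warming experiment first.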